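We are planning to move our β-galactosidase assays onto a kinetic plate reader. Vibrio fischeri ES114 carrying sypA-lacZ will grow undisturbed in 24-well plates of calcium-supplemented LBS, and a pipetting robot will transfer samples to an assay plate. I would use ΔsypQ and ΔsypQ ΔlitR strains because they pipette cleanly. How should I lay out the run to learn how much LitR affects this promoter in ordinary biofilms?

Reserve wells for wild type and the litR single mutant as well as your pair and a promoterless control. In these static cultures, the roughly twofold reporter increase from losing LitR in ΔsypQ cells nearly disappears when sypQ is intact. Changing the reader does nothing to remove that dependence.

Let the robot take its usual samples for assay. Next, lyse the remainder in each growth well, scraping in the surface film and anything on the sides or bottom. Recovering everything is a sensible, as yet unvalidated, guard against biased sampling. Verify lysis microscopically, read the reaction slopes and divide by the protein in each reaction. Calculate the ratio of litR mutant to parent within each background, for both robot samples and total lysates.

Repeat the run if aggregates survive or slopes are close to the promoterless wells. Suspect measurement bias if only the robot samples disagree. Automate with the ΔsypQ pair if the total lysates give matching ratios, and otherwise take your answer from fully lysed wells of the intact pair.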